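You might conclude that a gene is essential for protection when indole stops shielding a Pseudomonas mutant from an antibiotic. But the mutant may just need more or less indole than the wild type, possibly because the balance between induced defence and stress has moved.

Likewise, an antioxidant can fail to rescue neuron-like cells from peroxide in one culture medium and succeed in another, while the positive control works in both. Nobody knows why. In each case, a condition that serves one candidate well makes another look incapable.

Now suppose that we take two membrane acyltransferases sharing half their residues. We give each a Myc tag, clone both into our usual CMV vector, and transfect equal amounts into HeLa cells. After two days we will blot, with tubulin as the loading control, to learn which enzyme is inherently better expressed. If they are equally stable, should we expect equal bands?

Notice that we have again allowed two candidates just one environment, which needn't suit them equally. The coding sequences are our strains, and the vector is our indole dose or medium. One band could therefore be far fainter, and we would wrongly blame the enzyme.

A shared vector can limit one coding sequence much more than its relative, and the gap can vanish in another backbone, possibly through the 5′ untranslated region. You can't titrate a vector as you would indole, so choose a second one that differs in that region. Move both genes, preserving tags and Kozak sequences, and blot all four combinations together from at least two plasmid preparations. Take the loading-normalized ratio in each vector. If it approaches one in either, call neither enzyme inherently poorly expressed.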